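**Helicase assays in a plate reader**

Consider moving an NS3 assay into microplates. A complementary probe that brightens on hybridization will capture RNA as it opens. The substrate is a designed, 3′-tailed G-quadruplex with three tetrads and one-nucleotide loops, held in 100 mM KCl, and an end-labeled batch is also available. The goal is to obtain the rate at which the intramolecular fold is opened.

A hybridization signal reports paired RNA without identifying its previous structure. That matters because this substrate also assembles into intermolecular quadruplexes. In gel-based trapping assays, NS3 generates substantial duplex while those assemblies decline and the intramolecular band remains level. A probe that detects only pairing cannot separate the two sources. An enzyme-free well is no correction, as NS3 disrupts more of the assemblies than a trap alone.

Before interpreting fluorescence, run the labeled RNA under the plate conditions, with and without helicase, and resolve samples from time zero onward on a native gel. Express each species as its intensity divided by all RNA signal in the lane, counting the slow bands. Calculate the fall in the intramolecular fraction and compare it with the fall caused by probe alone. Duplex gain that repeatedly outstrips intramolecular loss reveals a second source.

Product formation is an adequate measure when intermolecular material is negligible throughout the reaction. Otherwise, take the kinetics from the intramolecular band, and assign a net unfolding rate only if that band decreases.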